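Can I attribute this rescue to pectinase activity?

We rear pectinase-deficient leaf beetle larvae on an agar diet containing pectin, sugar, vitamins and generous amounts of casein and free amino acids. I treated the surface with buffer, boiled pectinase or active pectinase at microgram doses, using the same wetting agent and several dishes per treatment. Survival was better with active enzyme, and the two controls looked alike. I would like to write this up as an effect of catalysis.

Best answer: Yes, that is the right reading. The time to worry about an enzyme doubling as food is when the animals cannot get at the protein in their diet. On intact leaves, for instance, larvae like yours struggle to open the cells, and even a trace of surface protein can improve survival. Boiled enzyme then tends to give partial rescue, and an unrelated protein is needed to interpret it.

Your diet supplies plenty of casein and free amino acids with no cell walls around them. Micrograms of pectinase add almost nothing to that supply, so you have no reason to repeat the work with an extra protein group. The similarity of your controls fits this.

Go ahead with the standard analysis. Confirm by assay that the active preparation works under your feeding conditions and that the boiled one does not. Fit a Cox model that accounts for dish, and report the hazard ratio for active versus boiled enzyme with its confidence interval. Show the buffer curve alongside, and state the conclusion for the diet you used.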